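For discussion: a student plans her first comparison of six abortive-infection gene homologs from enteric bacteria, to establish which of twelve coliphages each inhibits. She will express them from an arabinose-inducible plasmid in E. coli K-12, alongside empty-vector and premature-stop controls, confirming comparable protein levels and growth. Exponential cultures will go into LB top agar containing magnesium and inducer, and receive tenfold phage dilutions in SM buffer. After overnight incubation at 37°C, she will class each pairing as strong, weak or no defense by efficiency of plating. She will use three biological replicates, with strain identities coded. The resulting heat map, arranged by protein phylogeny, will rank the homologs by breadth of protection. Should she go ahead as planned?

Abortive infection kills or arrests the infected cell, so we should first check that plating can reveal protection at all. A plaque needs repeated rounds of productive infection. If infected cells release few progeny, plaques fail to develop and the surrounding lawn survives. But what if a homolog only lowers the yield? A plaque counts once however many phage it contains, so the titre may hold as long as each infection still spreads enough to be seen. Suppose a burst of a hundred falls to twenty. Nearly every particle might still found a plaque, although over three cycles the phage would multiply over a hundred times less.

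Partial activity is plausible among six diverged homologs, and such pairings would be classed as weak or undefended. With only twelve phages, a few could reorder the ranking. Her growth and protein checks exclude other artefacts, but neither they nor replication can recover what the count does not register.

She should keep the plates and add a liquid measurement of multiplication across the panel. We would infect induced cultures at about 0.001 to 0.01 phage per cell, sample at roughly three hours, before the control plateaus, and titre on a defense-free strain. She should rank the homologs using both results, reporting no defense detected only where neither yield nor plating falls relative to controls.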